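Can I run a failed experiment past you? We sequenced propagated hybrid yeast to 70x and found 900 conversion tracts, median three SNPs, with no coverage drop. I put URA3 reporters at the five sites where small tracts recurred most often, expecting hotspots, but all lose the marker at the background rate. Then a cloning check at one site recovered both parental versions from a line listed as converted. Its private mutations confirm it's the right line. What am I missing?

Most of those short tracts are probably genotyping artifacts. Even at 70x, neighboring SNPs share reads and can be miscalled together. Recovering both alleles from the right line suggests that site never converted, and the reporters agree. By choosing the most recurrent sites, you likely selected the places where the pipeline fails most reliably.

With normal depth, my first suspect is reads from paralogs or repeats mapping there and skewing allele ratios. Next is reference bias, where clustered SNPs or indels cause one parent's reads to be clipped or misaligned, though that usually costs some depth. Third is a caller that treats merely lopsided counts as homozygous.

Open the cloned site and twenty others in IGV beside the starting hybrid. Excess depth or poor mapping quality suggests repeats, which you should mask. Clipping suggests reference bias, so map to each parent's assembly separately and keep only concordant calls. Plenty of good reads from the supposedly lost allele means the thresholds need tightening. Also run the ancestor through the pipeline, or mixed parental reads at 70x, and exclude every marker that appears converted.

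Then call again, requiring at least 20 reads, under 5% for the lost allele and at least ten consecutive SNPs per tract. Ten is only a starting point, so sporulate several lines and sequence all four spores of a tetrad from each. True homozygosity segregates 4:0, while false tracts usually segregate 2:2. Use the smallest cutoff that leaves no contradicted tracts.

Real conversions can span just three SNPs, so keep shorter tracts as uncounted candidates until confirmed by spores or Sanger sequencing. Sanger sequence a dozen surviving tracts with unique flanking primers before building more reporters. Long reads are the fallback for unresolved sites.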